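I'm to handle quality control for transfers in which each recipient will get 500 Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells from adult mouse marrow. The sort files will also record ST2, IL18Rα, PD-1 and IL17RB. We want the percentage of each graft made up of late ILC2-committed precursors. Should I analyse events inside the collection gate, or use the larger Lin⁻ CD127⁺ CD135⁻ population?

An all-or-nothing criterion precedes my count, and these can screen out real but atypical cases. In patch clamping, for instance, a minimum current would probably disqualify many sound recordings from small cells. Late precursors are similarly exposed: they retain IL18Rα but lose α4β7 as they gain IL17RB, so a marrow census must omit the α4β7 gate.

That loss misleads only if the rejected cells belong to the population being described. Mine is the graft, and precursors outside the collection gate will never be injected. Including them would describe a mixture that no recipient gets.

I'll stay inside the α4β7⁺ collection gate and report its ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ percentage as the graft's late precursor content.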